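Does treating candidates identically make a comparison fair? Newly found RNA-making enzymes are often tested in a mildly alkaline buffer designed for an established one. Those that prefer mild acidity perform poorly and may be discarded. Any uniform condition gives a head start to candidates that it happens to suit.

Worked case.

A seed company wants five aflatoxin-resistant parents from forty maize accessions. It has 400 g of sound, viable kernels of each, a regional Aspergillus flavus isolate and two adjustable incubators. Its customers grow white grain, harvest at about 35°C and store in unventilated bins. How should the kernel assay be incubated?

The accessions vary as the enzymes do, and temperature, like pH, may affect each differently. Adopting the customary 31°C would reward defences that work at 31°C. The cost differs, however. The enzyme screen loses good candidates, whereas this one may promote bad ones, so the winners need the further test.

Resistance at 31°C can be wholly lost at 35°C, a temperature that barely curbs the fungus's toxin output. Set one incubator to each, and run them concurrently for five days, with 10 g of kernels per flask at 25% moisture. Use three replicates in each of two runs. If that is too many flasks, restrict the hot screen to finalists. Select the five whose poorer result shows the least toxin.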